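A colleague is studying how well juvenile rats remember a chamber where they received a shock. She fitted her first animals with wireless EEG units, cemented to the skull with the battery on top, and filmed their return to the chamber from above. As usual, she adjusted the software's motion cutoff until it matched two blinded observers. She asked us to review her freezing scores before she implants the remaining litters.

Matching software to observers is the standard calibration, but it fails when both make the same mistake. A rat supporting its EEG unit on the floor, nose down or head tilted, could be freezing or resting, and closer viewing may not tell you which. Including those bouts exaggerates memory, while removing them loses real freezing.

Our main request is that she postpone the surgeries until she knows these animals can be scored. The concern rests on limited qualitative evidence in mice, with no established safe load. She should weigh the complete assembly, then record a few habituated, never-shocked juveniles with and without it for the full test duration. A side view will let her compare head support as well as movement and stillness.

Any propping caused by the unit, or extra stillness beyond normal daily fluctuation, calls for lighter hardware and another pilot. Calibration comes after posture is normal. If ambiguous bouts remain frequent, freezing should come from unimplanted littermates on the same protocol. Her existing scores remain unverified, since overhead footage can conceal propping.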